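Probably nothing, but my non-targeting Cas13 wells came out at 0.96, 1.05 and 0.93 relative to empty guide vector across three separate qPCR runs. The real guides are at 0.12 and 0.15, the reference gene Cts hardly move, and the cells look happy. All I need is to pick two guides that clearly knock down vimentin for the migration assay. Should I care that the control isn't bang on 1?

No, your control is fine. Those three values average 0.98, and a spread of 0.93 to 1.05 amounts to less than 0.2 of a cycle, which is ordinary qPCR variation. Your targeting guides give 88% and 85% knockdown, a shift of about three cycles. With steady reference Cts and healthy cells as well, I'd take both guides forward.

Use the non-targeting guide as your main comparator in the migration assay, since it also gives Cas13 a spacer to carry. Keep the two vimentin guides in separate wells, because getting the same phenotype from each is good evidence that the effect is on target.

The one thing to check is timing. Vimentin protein is abundant and fairly stable, so it can lag well behind the mRNA. Run a western at around 72 and 96 hours after delivery or induction, and start the assay once the protein is clearly down. If it's slow to fall, allow another couple of days, using stable expression if a transient transfection would fade by then. Immunofluorescence is a good alternative and also shows whether any cells have escaped knockdown.

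For a scratch assay, start with equally confluent monolayers and image the same positions over 12 to 24 hours. Low serum, around 0.5 to 1% if your cells tolerate it, helps keep proliferation from passing for migration. If you're using transwells, seed equal numbers of viable cells and plate some alongside to confirm the input. Either way, aim for three independent experiments, and lyse a spare well from each so that you can show the knockdown in the same batch of cells that migrated.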